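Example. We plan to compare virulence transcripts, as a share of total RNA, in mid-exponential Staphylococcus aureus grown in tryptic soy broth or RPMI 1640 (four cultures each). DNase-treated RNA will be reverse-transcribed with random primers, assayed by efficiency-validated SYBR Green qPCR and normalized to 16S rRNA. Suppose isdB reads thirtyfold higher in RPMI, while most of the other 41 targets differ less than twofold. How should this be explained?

Let's first ask whether the reference could have moved. Cells growing more slowly in RPMI may contain fewer ribosomes, which would matter if we wanted transcripts per cell. We want a share of total RNA, though, and ribosomal RNA makes up most of that in both exponential cultures, so the 16S share should change only modestly. To create this result it would have to fall about thirtyfold, and that would lift all the other targets too. Most of our other 41 move less than twofold, so a reference shift cannot plausibly explain isdB.

Now we can look at the media. Tryptic soy broth supplies ample iron, whereas RPMI 1640 has no added iron. When iron is available, the Fur repressor keeps isdB largely switched off. When iron is scarce, that repression lifts and the cell makes IsdB, its surface receptor for taking haem from haemoglobin.

We should read this as a real, selective rise of about thirtyfold in the isdB share of RNA, most likely caused by Fur derepression in iron-poor RPMI. Because the media differ in other ways, we could confirm the cause by adding iron to RPMI, which should bring isdB back down.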